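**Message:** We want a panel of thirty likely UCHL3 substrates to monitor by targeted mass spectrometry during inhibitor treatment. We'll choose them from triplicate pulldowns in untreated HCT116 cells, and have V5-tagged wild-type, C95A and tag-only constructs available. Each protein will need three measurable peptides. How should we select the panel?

**Reply:** Whatever fails your entry test will never be measured again. If that test reflects only the usual sort of positive, an entire unusual class can disappear. Cattle laboratories that expect *Campylobacter fetus* subspecies *venerealis* to fail on 1% glycine miss isolates that apparently tolerate it.

Here the tempting test is stronger binding to the inactive enzyme. It would cost you Ku80, an in vitro substrate that wild type recovers and C95A loses, probably because free ubiquitin obstructs the mutant. Your panel could then miss real inhibitor responses.

Run all three constructs, with wild type as the main bait. Compare each bait with tag alone, at twofold and a 5% false discovery rate, and choose from both lists, reserving places for reproducible wild-type-only binders.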